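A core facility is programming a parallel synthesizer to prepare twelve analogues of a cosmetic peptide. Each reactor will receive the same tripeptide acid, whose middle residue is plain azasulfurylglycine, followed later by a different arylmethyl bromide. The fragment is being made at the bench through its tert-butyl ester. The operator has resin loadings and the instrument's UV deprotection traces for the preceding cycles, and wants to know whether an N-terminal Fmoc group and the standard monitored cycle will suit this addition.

Start with what produces the UV signal. It counts released Fmoc, which here would sit on the fragment's first residue. When the sulfonyl-bound hydrazide nitrogen carries hydrogen, activation can break the fragment and attach that residue alone. Intact and truncated chains then release equal Fmoc, so a normal trace could conceal mostly truncated material.

Fragments substituted at that nitrogen couple well, so it needs a substituent during activation. Later alkylation requires it free, so the substituent must come off while the N-terminus stays blocked. These requirements lead to Fmoc on the internal nitrogen and Alloc on the N-terminus.

Accordingly, treat the Alloc ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 hours at room temperature). Purify it and cleave the ester with TFA. Program an 18-hour coupling with 1.25 equivalents each of acid, DIC and HOBt, followed by acetic anhydride capping, piperidine deprotection and alkylation, in that order.

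The breakdown is documented in just one peptide family. Verify the intact mass from one reactor by LC-MS before committing all twelve.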